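Live-cell actin probes are meant to show where a cell's filaments lie. FastAct_X does so in eukaryotes, but leaves the actin-containing archaeon Lokiarchaeum almost dark, probably because its actin differs too much for good binding. Success with one version of a molecule doesn't guarantee that others will be seen.

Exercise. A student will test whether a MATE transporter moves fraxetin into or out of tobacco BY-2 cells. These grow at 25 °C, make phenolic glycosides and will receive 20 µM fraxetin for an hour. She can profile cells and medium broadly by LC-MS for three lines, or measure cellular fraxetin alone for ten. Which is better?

Solution. The ten-line design detects one version of the molecule and leaves its relatives dark. The glycosides are her archaeal actin, present but unreported, and they hold most of the fraxetin in control cells. Moreover, for reasons not yet established, an exporter can boost the free pool while shrinking the conjugated one severalfold. Ten lines could unanimously indicate the wrong direction.

She should profile three lines, because direction depends on parent plus conjugates in cells and medium. After incubating them and controls at equal density, she should filter, freeze both fractions and quantify all forms, using a fraxin standard for glycosides. Once recovery has been checked, a lower percentage of total moles in the cells points to export, and a higher percentage to import.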